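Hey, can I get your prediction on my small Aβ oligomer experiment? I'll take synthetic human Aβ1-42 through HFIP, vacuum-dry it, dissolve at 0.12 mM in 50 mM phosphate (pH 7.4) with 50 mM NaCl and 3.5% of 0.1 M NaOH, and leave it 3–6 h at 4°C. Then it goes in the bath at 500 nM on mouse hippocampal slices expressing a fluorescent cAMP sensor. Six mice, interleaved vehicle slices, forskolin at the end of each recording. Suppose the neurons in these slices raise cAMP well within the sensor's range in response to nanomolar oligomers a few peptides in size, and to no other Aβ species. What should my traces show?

Let's start with how much active material we deliver. Our 500 nM counts monomers, so the ceiling is 125 nM tetramers. HFIP removes most pre-existing seeds, and a few cold hours should leave a mixture of monomer, small oligomers and some larger assemblies, with little mature fibril. If roughly 5–20% of the peptide is in tetramer-sized species, we have about 6–25 nM. Dilution will dissociate some, but we would need less than about 1% of the peptide left in that form to fall below 1 nM. That is possible, but not what I'd expect with fresh dilution.

Next we set delivery against loss. With a rough tissue diffusion coefficient of 30–60 µm² per second, oligomers reach cells 50–100 µm deep within a few minutes. Binding to tubing and tissue will slow that, but millilitres of bath are a large reservoir beside a few microlitres of slice.

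Finally, we check the base. Our 3.5% of 0.1 M NaOH is 3.5 mM against 50 mM phosphate, shifting the stock by roughly 0.2 pH units. After 240-fold dilution, we add only about 15 µM base equivalents and 0.2 mM phosphate, which buffered bath solution easily absorbs.

So we should see a steady baseline followed by a shift in the sensor's higher-cAMP direction, developing over several minutes to perhaps tens of minutes. Vehicle slices should stay essentially flat, and forskolin should push both groups to a larger response. Amplitude may vary between peptide preparations, but we expect a clear rise.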